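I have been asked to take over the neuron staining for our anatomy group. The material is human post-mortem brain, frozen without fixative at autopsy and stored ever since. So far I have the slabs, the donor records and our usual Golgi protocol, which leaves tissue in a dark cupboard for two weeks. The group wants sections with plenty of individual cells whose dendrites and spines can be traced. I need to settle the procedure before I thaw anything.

The cupboard is the step I have to change. Once thawed, this tissue starts digesting itself, probably faster than the stain can get in. At room temperature I might see only a quarter of the neurons I could get near 0 °C, and warming to speed diffusion would make that worse.

So I will chill a Golgi-Cox solution of 1% each of mercuric chloride, potassium dichromate and potassium chromate. I will thaw each slab just enough to trim it to 3 mm, immerse it at once, and keep the sealed jar in ice water in the dark. Someone must top up the ice at weekends too. Fresh, chilled solution goes in on days 1, 8, 15, 22 and 28.

Cold slows filling, so I will wait until day 30, then allow three days in 30% sucrose before cryosectioning. I will judge completion by spines and branching, since cell counts level off sooner.

Visible dendrites will be somewhat shorter, which I can accept. The evidence is limited and mostly cerebellar, so I will compare a warmer piece from the same donor, region and depth.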